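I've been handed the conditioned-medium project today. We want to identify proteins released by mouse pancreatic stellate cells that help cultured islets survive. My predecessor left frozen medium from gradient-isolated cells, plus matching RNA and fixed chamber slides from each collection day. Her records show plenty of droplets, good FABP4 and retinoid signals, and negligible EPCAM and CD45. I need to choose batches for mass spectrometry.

Every cell in a flask contributes to the medium, so I need to know what was growing there. She digested whole pancreas, which includes its mesothelial covering. Would her records reveal those cells? They wouldn't, because mesothelium can get through the gradient and that entire panel. Something like a third of each flask could be mesothelial, and I'd be crediting its proteins to stellate cells. There isn't much evidence behind that fraction, so I need my own counts.

I'll double-stain her slides and score GPM6A for mesothelium and SCA1 for fibroblasts, each over total nuclei. With the RNA, I'll set Msln and Upk1b against Dpt and Ly6a. Strong signals from the first pair would mean that the medium came from a mixture.

I can't fix that in frozen medium. I'd have to prepare new cells and sort for retinoid-positive, F4/80-negative, SCA1-positive events, gating out CD31 and CD45 too. Before collecting again, I'd want the mesothelial markers largely gone and Dpt holding. I'd also check Acta2 against unsorted cells, since activation from sorting could change secretion.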